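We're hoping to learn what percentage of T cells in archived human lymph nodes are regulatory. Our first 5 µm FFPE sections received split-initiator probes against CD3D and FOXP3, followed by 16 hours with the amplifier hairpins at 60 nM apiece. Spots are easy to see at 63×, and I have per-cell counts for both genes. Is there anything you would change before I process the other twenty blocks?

I would keep your 16 hours and test a tenth as much hairpin. Long incubations at 60 nM can generate spurious spots, and a few could make an ordinary T cell look FOXP3-positive. Ending the reaction sooner would dim genuine spots too. Using 6 nM of each hairpin reportedly lowers that background while leaving spots countable, though the evidence is a single group's optimization. On one block, compare 6, 20 and 60 nM alongside matching no-probe sections, then use the lowest that still reveals both markers in known positive cells.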